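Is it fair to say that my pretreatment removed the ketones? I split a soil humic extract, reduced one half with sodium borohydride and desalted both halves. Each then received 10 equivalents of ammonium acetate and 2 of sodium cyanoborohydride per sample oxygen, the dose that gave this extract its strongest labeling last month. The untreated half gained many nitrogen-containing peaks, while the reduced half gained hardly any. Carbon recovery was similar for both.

Yes, report that the pretreatment removed most of the carbonyls this assay detects. Weak labeling becomes ambiguous when natural organic matter gets an untested, generous dose, because too much reagent can suppress the signal and resemble too little. You used the best dose for this extract, matched it to sample oxygen, and obtained strong labeling in the untreated half. Overdosing therefore does not explain the difference, and you need no further dose series. Borohydride converts ketones and aldehydes to alcohols, which do not take up the label, so the straightforward reading holds.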